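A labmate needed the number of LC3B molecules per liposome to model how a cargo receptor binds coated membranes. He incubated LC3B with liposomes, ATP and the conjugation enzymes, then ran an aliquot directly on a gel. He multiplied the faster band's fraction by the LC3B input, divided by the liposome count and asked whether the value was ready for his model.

His coating density may be inflated. The faster band can include AMPylated LC3B, which ATG7 makes from LC3B and ATP and which stays in solution.

He should centrifuge an intact reaction at roughly 180,000 × g for 30 minutes and run matching proportions of pellet and supernatant. Dividing the faster pellet band by all LC3B in both lanes gives the fraction to multiply by his input.

A control lacking ATG3 should accompany it, because this preserves the intermediate while preventing attachment. Withholding ATP would erase both and conceal the error.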